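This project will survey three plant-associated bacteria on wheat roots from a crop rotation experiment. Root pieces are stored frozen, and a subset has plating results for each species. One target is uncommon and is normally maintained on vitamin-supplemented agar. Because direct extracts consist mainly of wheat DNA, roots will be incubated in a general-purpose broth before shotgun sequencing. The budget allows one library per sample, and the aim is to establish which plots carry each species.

**Rationale.** Incubation length will be fixed from each target's own curve in plate-positive roots. The total bacterial plateau will not serve as the endpoint, because dominant organisms determine it and scarce ones may increase afterward. The vitamin-dependent species will be retained, since its needs as an isolate do not establish how it behaves alongside root tissue and other bacteria. Its growth in this broth is unverified and will be judged against its starting signal.

**Calibration.**

1. Known-positive and known-negative roots for every target will be incubated individually under the survey conditions. We will deliberately include extra positives for the uncommon species and reserve other characterized roots for validation.
2. We will pellet 1 mL at zero hours and every four hours thereafter, continuing well past the total plateau until each target has leveled off or declined.
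3. Species-specific and bacterial 16S qPCR will be run on equal DNA inputs, using a 16S assay that discriminates against plant organelles. Results will represent shares of total DNA. Any conversion to copies per milliliter will account for dilution and extraction yield.
4. Individual curves and medians will be plotted by species and original plating status. Groups will not be pooled, because a majority of negative roots could conceal a rise in the uncommon target.
5. We will adopt the time at which the targets are jointly highest in positives, provided they separate from negatives. A target that never rises will be reported as unsuited to these conditions.

**Sequence analysis.** Coverage will equal bases assigned to a species divided by its genome size. Genes unobserved at low coverage will be recorded as undetermined. Read cutoffs will be chosen per species and evaluated against plating in the reserved roots, since agreement in the calibration set would be optimistic.

**Reporting.** Outcomes will be limited to detection. Incubation alters community proportions, so original abundance will not be estimated.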